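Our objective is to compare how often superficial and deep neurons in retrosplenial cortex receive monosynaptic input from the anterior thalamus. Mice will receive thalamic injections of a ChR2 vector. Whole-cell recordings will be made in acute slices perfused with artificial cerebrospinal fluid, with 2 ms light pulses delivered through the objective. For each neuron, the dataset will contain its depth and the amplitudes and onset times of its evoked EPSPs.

Connections will be identified by conventional blockade with tetrodotoxin (TTX), followed by rescue with 4-aminopyridine (4-AP). The choice depends on the preparation. In an intact animal illuminated at about 20 mW, direct EPSPs outlast 1 mM topical TTX, so routine 4-AP would expose the animal to a convulsant needlessly. Our tissue is sliced and perfused. Micromolar TTX reaches it readily and normally removes all evoked release, so omitting the rescue would cause connected cells to be scored as negative.

After collecting baseline sweeps, we will wash in 1 µM TTX and confirm the loss of both action potentials and light responses. We will then add 100 µM 4-AP with TTX still present and repeat the stimulation. A neuron will count as connected if a time-locked EPSP reappears above baseline noise.

Glutamate antagonists will verify the synaptic origin of rescued responses in some cells, and slices containing local ChR2-expressing cell bodies will be excluded. We will compare connected fractions by depth, accounting for cells that come from the same mouse.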